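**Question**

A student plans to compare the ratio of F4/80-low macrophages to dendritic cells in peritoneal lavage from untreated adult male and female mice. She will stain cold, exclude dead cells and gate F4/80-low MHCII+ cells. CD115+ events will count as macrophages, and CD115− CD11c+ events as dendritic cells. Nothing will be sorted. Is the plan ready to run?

**Model answer**

Uneven fluid recovery matters little, because she wants a ratio within each sample. The weakness is that one molecule settles identity. Such markers often extend to populations that nobody originally checked. The mouse driver Aldh1l1-CreERT2, known for targeting astrocytes, also acts in the Schwann cells of tongue nerves.

Here CD115 extends to apparent conventional dendritic cells. Misfiling them raises the numerator and lowers the denominator, so her ratio will be too high, perhaps unequally between sexes.

The plan needs amending, because CD115+ CD11c+ cells contain both lineages, and neither CD64 nor CD206 resolves them. She should fix, permeabilise and stain for RELMα, with a fluorescence-minus-one control. Within that subset, positive cells join the macrophages and negative cells join the dendritic cells. She should make this division in every mouse before calculating its ratio.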